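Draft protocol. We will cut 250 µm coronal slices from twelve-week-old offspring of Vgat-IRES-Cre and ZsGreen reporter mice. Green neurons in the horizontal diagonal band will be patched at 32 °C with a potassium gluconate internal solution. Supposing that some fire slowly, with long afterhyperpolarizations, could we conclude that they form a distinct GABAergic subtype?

Comments. The draft infers present identity from an irreversible mark. Such marks accumulate throughout life, so cells that used a gene briefly look like those that still do. This cross can label most basal forebrain cholinergic neurons, probably through developmental Cre expression, and these could be your supposed subtype.

Prefer adult viral labeling for Vgat-Cre. ChAT-Cre crosses, by contrast, are usually about as specific here as virus. Results differ between labs and animals, so verify whichever you use.

1. Inject about 30 nl of Cre-dependent fluorophore AAV into eight-week-old mice lacking the reporter allele.
2. Include Cre-negative littermates, which should show essentially no label.
3. After four weeks, check that labeled cells contain Vgat RNA and rarely stain for ChAT.
4. Patch away from the track, filling cells with biocytin to identify any slow ones afterward.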